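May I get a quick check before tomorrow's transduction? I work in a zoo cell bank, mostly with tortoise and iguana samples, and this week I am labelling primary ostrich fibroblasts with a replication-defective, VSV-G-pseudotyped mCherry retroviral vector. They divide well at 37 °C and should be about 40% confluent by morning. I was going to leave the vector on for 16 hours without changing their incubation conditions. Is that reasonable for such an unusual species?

Yes, go ahead as planned. Infection needs its own temperature when cells are grown cool, as reptile fibroblasts near 26 °C are, because mammalian retroviral vectors work inefficiently there. Your ostrich cultures are at 37 °C already, which suits the vector. Using biosafety level 2 practice, apply equal volumes of filtered supernatant and complete medium with 4–8 µg/mL polybrene, and refresh the medium after your 16 hours. Keep the cells in the same incubator throughout, and assess mCherry against an untreated well about three days later.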